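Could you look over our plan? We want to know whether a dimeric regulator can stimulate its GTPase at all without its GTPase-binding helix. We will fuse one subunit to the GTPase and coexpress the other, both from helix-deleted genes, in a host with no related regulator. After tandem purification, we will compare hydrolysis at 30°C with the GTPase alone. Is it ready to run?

Any pause before measurement makes me ask what a sample might turn into. Mouse blood on ice, for instance, trades arginine for ornithine, probably through continuing enzyme action. With tethered complexes, deleting just the fused helix can let the other subunit escape and form wild-type dimers, which may make the helix seem unnecessary.

That false reassurance needs a source of full-length subunits, and you have none. Both genes lack the helix, and the host supplies no substitute. However the chains pair, any stimulation they produce is achieved without it. Run the comparison as planned, and read a reproducible increase over the GTPase alone as helix-independent stimulation.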